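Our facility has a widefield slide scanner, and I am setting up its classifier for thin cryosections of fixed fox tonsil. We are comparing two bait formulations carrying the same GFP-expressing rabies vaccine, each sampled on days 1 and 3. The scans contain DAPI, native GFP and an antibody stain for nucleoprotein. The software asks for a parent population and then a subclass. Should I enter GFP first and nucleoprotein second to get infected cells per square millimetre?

Reverse the order, making nucleoprotein (N) the parent and GFP the subclass. A cell rejected at the first level never reaches your count. That costs little on day 1, when both markers label the same tonsil cells. From day 2 onward, however, N accumulates and some strongly labelled cells are dark in the GFP channel. Changing the microscope does not remove this difference, and both baits could appear to clear faster than they do.

Scan whole sections and detect cells from DAPI. Choose a cytoplasmic N cutoff from unvaccinated and secondary-only sections scanned with identical settings. Divide all cells passing it by the full tissue area examined. Then split them into GFP-positive and GFP-negative subclasses, and list GFP-only objects separately for inspection. View some N-only cells at high magnification to confirm that they contain inclusions.

For each bait and day, calculate f = N-only cells / all N-positive cells. Your proposed order would recover only 1 − f of the total. Support so far is qualitative, so you need your own values of f.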